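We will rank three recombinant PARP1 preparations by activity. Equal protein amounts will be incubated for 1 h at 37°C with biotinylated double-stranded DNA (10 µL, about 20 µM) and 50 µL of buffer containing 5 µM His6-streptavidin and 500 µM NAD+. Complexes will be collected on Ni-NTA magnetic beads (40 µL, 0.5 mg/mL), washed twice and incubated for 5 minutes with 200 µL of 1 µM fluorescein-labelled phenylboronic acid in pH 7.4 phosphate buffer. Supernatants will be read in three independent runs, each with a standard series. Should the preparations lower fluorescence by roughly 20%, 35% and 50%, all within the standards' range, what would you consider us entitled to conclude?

You would be entitled to rank the preparations by activity per amount of protein under these conditions, with the 50% preparation highest, the 35% intermediate and the 20% lowest, provided that the gaps exceed the scatter among runs.

More active PARP1 makes more poly(ADP-ribose), whose ribose diols hold more boronic acid dye on the beads and leave less in the supernatant. Unused NAD+ also carries diols, but it is washed away before the dye is added.

The one quantity that gave me pause is the bead amount. Only 20 µg of beads is offered about 250 pmol of tagged streptavidin, so capture is probably incomplete. However, every sample and standard receives the same beads, streptavidin and DNA, so the captured fraction should be similar throughout. This limits the signal without reordering it, and readings within a graded standard series show that the assay still discriminates.

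For fold differences, convert each decrease to PARP1 equivalents using that run's curve, since depletion need not be proportional to activity, and report the mean and spread of the three runs.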